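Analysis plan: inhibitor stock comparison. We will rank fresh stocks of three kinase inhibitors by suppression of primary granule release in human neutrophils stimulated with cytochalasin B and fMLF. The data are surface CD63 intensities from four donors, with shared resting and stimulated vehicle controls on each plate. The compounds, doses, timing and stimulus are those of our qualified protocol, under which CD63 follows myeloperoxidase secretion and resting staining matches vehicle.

**Choice of endpoint.** Surface CD63 will be the primary endpoint. It can misrank treatments when inhibiting a particular pathway stops cargo release while other vesicles continue delivering CD63, or when a treatment moves the resting level. Such experiments need a cargo assay and an unstimulated well for every treatment. Our qualification covers both concerns for these exact compounds and conditions, so the shared controls are sufficient and no supernatant assay will be added.

**Calculation.** We will gate on live, single neutrophils and exclude conditions that reduce viability. Technical replicates will be averaged within each donor. Using median intensities from the same plate, we will compute:

Percent inhibition = 100 × (stimulated vehicle − stimulated inhibitor) / (stimulated vehicle − resting vehicle).

**Reporting.** Stocks will be ordered by mean inhibition across the four donors, with individual values shown. Stocks that cannot be distinguished given donor variability will share a rank. The conclusions will apply to the qualified conditions, and any later extension to a new compound or stimulus will require its own comparison with cargo.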